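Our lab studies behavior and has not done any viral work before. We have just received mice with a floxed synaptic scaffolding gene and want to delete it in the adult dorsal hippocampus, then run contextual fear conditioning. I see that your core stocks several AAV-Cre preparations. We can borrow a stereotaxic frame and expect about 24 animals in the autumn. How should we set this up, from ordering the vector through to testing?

I'd use AAV9-hSyn-Cre-GFP, with matched hSyn-GFP in homozygous floxed littermates as the control. Choose a CaMKII promoter instead if you want mainly excitatory neurons.

1. Start animal and biosafety approvals now, and arrange surgical training.
2. Request one lot of each vector. Store small aliquots at −80 °C and avoid refreezing.
3. Practice with dye, then pilot about 1 × 10¹² and 5 × 10¹² vg/ml in four to six extra floxed mice. At four weeks, check spread, protein loss and tissue health. Use the lowest effective dose, since excess Cre is toxic.
4. Under isoflurane with analgesia, inject 300 to 500 nl per side at 100 nl/min. Start around 2.0 mm behind bregma, 1.5 mm lateral and 1.5 mm below the skull for CA1. Wait five to ten minutes before withdrawing.
5. Randomize 12 mice per group, balancing sex and litter, and wait four weeks, or longer if protein persists.
6. Run an open field first, since hyperactivity confounds freezing. Condition with three 2-second, 0.5 to 0.7 mA shocks, then test for five minutes the next day, scoring blind.
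7. Check targeting in every brain against preset exclusion criteria, expecting to lose a few.

If you find a deficit, follow up with Cre in wild-type mice to exclude a vector effect.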